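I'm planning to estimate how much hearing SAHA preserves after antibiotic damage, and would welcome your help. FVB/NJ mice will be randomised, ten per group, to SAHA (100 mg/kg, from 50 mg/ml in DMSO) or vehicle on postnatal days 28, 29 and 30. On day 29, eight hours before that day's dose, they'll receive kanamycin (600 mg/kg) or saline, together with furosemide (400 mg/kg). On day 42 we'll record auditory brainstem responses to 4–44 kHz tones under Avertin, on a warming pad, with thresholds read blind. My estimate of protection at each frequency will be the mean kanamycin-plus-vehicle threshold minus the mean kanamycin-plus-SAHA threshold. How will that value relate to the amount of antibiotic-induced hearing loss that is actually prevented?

A brainstem response threshold is the quietest tone that evokes detectable synchronised activity in the auditory pathway. Furosemide helps kanamycin enter the cochlea, where it kills outer hair cells and raises thresholds, especially at high frequencies. By day 42, furosemide's temporary effect will have passed. Randomised groups share the same expected starting threshold, so subtracting their final means gives the difference in hearing loss.

If SAHA itself raised thresholds, that subtraction would understate protection. However, the injury would need to persist for twelve days after only three doses of a drug cleared within hours, which is unlikely at this dose. Your saline groups also show directly whether SAHA shifts thresholds without kanamycin. DMSO, furosemide and anaesthesia are shared across the comparison.

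Your value should therefore be a fair estimate of the hearing loss prevented, in decibels, at each frequency. For example, means of 75 dB with vehicle and 50 dB with SAHA would indicate 25 dB preserved. Report each difference with its confidence interval, with positive values indicating protection.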